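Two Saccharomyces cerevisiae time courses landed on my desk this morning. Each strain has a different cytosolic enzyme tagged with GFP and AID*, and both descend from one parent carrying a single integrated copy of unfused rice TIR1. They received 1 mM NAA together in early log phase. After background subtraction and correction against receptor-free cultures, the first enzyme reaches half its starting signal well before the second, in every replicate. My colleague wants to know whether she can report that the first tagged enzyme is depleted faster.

Curves like these arise when auxin lets TIR1 recruit a tagged protein to a ubiquitin ligase, which marks it for the proteasome. The rate of signal loss therefore depends on the receptor as well as on the target.

That matters when strains carry different receptor designs. In budding yeast, Skp1-TIR1 can clear a protein more slowly than plain TIR1, even though tethering sounds as if it should help. If the slower strain had the fusion, I could be blaming the enzyme for something the receptor did, and I would need to rebuild the pair with one receptor.

Here both strains inherited the same unfused TIR1 at the same locus, so receptor design cannot explain the gap. The compartment, dose and growth phase also match.

I will do the ordinary analysis. I will plot each corrected signal as a fraction of its starting value, read off the time to reach one half, and give the spread across replicates. She can report that the first tagged enzyme is depleted faster under these conditions.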